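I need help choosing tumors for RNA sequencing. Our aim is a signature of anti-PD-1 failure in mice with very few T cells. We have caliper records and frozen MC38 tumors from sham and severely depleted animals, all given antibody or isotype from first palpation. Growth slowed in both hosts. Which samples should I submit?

Hold the sequencing, because these samples may contain no failure to profile. Barely palpable MC38 can respond despite severe depletion. First compare anti-PD-1 with isotype in both hosts across starting sizes, including 100–200 mm³, where laboratories report conflicting responses. If advanced tumors resist even in shams, give all arms 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, two days before antibody. Shams may then benefit while depleted mice do not. Support is limited, so confirm that separation before sequencing. The resulting signature would describe blockade after chemoradiotherapy.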